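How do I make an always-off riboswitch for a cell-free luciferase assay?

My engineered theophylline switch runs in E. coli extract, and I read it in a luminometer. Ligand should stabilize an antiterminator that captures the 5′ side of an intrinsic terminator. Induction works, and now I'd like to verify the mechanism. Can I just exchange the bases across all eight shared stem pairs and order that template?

Order a series, because that template might be always on. A hairpin can keep its pairing, GC content, and U-tract and still terminate badly after as few as four exchanges at the loop end. Luciferase will report that leak just as a fluorescent protein would.

Start at the loop end of the shared segment and exchange one additional pair per template. Make a second series from the other end, which may tolerate more. Then duplicate every template, parent included, with the aptamer and upstream half of the antiterminator removed. These duplicates tell you whether each terminator still works.

Run the complete switches with and without theophylline. For each duplicate, compute (signal − blank)/(no-terminator signal − blank), using extract without DNA as the blank and equal template concentrations elsewhere.

You want the fewest exchanges that keep the complete switch low while its duplicate reads like the parent's. If both are bright, you broke the terminator, which says nothing against your mechanism. If only the complete switch is bright, suspect an unintended upstream fold.

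Two or three exchanges may be all you can use. That estimate reflects one terminator in cells, so let your duplicates set the limit.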